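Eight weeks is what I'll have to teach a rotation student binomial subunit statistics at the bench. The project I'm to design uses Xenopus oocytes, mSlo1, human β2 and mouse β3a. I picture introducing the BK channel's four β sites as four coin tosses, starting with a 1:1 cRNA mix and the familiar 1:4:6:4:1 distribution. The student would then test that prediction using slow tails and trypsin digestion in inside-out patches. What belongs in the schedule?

A rushed report would declare binomial assembly a failure, when the mistake was assuming a fair coin. In oocytes, human β2 is favoured over mouse β3a about sixfold per unit of cRNA, although β3a fills channels well unopposed.

I'll make that the opening exercise. The student will compare pre-trypsin slow tails from a 1:1 mix and from the same saturating β3a dose alone, normalizing each to outward current after complete digestion. A fair coin predicts about half the β3a-alone tail or more, so much less reveals bias.

The middle weeks go to digestion time courses at β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, with β2 and α equal by weight and the stocks and oocyte batch shared. Each subunit alone will provide its digestion time constant.

The most important lesson comes last. The coin's probability of landing on β2 is p = sQ2/(sQ2 + Q3), where Q2 and Q3 are injected β2 and β3a and s measures the favouritism. I'll reserve the final fortnight for fitting binomial and segregated models, each with one s across every ratio.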